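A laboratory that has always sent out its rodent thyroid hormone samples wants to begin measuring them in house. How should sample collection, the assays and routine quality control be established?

I would start with total T4 and rodent-specific TSH, add total T3 if the studies need it, and keep sending samples out until a side-by-side comparison is satisfactory. Ask the current provider for its methods, since matching them helps preserve your historical data.

Standardize collection first. Bleed within a fixed two-hour morning window, balance the order across groups, and keep handling, anesthetic and bleeding site constant, because time and stress shift these hormones. Let blood clot for 30 minutes, spin at about 2,000 × g for 10 minutes, and store single-use serum aliquots at −80°C. Around 150 to 200 µL usually covers T4 and TSH in duplicate, depending on the kits.

ELISAs are the simplest starting point. Choose a T4 kit validated for your species and sensitive enough for suppressed values, and avoid human TSH kits. Bead multiplexing helps when mouse serum is scarce, radioimmunoassay is well established if you are licensed, and LC-MS/MS is best for very low T4 in fetuses and young pups. Continue sending out free T4 for equilibrium dialysis.

Verify each assay over about five runs, aiming for CVs below 10 to 15% within runs and 20% between runs, with dilution linearity and spike recovery of 80 to 120%. Establish the lower quantification limit, then compare 30 to 40 split samples with the outside laboratory using a difference plot. Include hypothyroid samples, which should show low T4 and high TSH.

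For routine work, run standards, samples and low, middle and high serum pools in duplicate, with treatment groups balanced across plates. Chart the pools, set limits from about 20 runs, and repeat a plate if one exceeds three standard deviations or two exceed two. Freeze a year's supply of pools, buy one kit lot per study, and build your own control ranges by strain, sex and age.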